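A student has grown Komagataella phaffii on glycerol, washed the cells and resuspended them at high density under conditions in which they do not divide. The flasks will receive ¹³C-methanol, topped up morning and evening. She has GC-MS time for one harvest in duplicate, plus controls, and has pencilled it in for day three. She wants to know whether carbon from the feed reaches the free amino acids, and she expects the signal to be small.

The harvest time follows from a balance on one free metabolite pool. Let P be its constant size and E its labelled fraction. Labelled molecules arrive at rate a, unlabelled molecules arrive from existing biomass at rate u, and the mixture leaves at rate a + u. Then

P × dE/dt = a − (a + u)E.

Starting from zero, E climbs towards a/(a + u). As long as those rates hold, waiting loses nothing.

Waiting becomes costly when a collapses. That is the likely fate of non-growing yeast living on formate alone, whose oxidation gives just one NADH to pay for maintenance and assimilation. These flasks receive methanol, which gives up to twice as much, and non-growing K. phaffii can keep gaining label from it over three days. The student should keep her day-three harvest and proceed as usual.

1. Feed the labelled flasks as planned, and give matching flasks unlabelled methanol on the same schedule.
2. At 72 hours, quench samples in 60% methanol at about −27 °C and filter quickly, so that turnover cannot alter the pools.
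3. Extract the free metabolites in hot 75% ethanol, then derivatise them for GC-MS.
4. Correct the peak areas for natural isotopes of all atoms except the metabolite's own carbons. Divide each corrected isotopologue area by the sum for that fragment.
5. Keep fragments whose unlabelled controls agree with their theoretical distributions within 5%.
6. Since incorporation moves molecules out of the lightest isotopologue, calculate labelling as D = M+0 fraction in controls − M+0 fraction in labelled cells. Accept D when it exceeds both the measured control error and the scatter between replicates.
7. Check fragments that lack the carboxyl carbon, because label confined to that position can come from refixed ¹³CO₂.

A drop that passes these checks shows that carbon from the feed reached that amino acid.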